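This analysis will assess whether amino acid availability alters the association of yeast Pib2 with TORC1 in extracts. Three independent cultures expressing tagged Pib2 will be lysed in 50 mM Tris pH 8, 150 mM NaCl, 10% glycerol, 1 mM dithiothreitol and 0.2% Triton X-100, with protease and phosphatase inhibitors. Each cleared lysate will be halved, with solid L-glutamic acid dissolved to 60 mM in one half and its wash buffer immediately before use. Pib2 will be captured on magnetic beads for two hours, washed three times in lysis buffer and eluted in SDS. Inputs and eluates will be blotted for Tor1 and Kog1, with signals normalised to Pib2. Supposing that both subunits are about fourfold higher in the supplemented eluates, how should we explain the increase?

Let's put the buffer and the supplement side by side. Tris has a pKa near 8.1 at room temperature, so 50 mM at pH 8 gives us roughly 22 mM free base to accept protons. We are adding 60 mM glutamic acid as the free acid, with a side-chain pKa near 4.3. The Tris base runs out, leaving about 22 mM glutamate and 38 mM un-neutralised acid, which puts us at roughly pH 4.

Could anything rescue that? Lysate protein and phosphatase inhibitors add some buffering, but they would need to absorb nearly 40 mM more protons just to approach neutrality. Ordinary amounts would probably leave us around pH 4 to 5. Glutamic acid also dissolves poorly in the cold, but it keeps dissolving while base remains, so incomplete dissolution would not save the Tris.

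We are therefore comparing two hours at pH 8 with two hours at a pH where many yeast proteins unfold or precipitate. Tor1 and Kog1 are large proteins that could readily aggregate with Pib2 or stick to the beads. Because we cleared the lysate before adding the acid, those aggregates stay in the sample, and the supplemented washes are acidic too. SDS then releases everything. Acid may also weaken tag capture, shrinking our Pib2 denominator, while the total inputs look normal.

We should explain the fourfold increase as most likely an acidification artefact, which tells us nothing yet about amino acid sensing. We can confirm the pH drop in a minute with a mock mixture. Then we should repeat using a glutamate stock adjusted to pH 8, check the final lysate and washes at working temperature, and match the added sodium or potassium in the control. An untagged strain and a lysate acidified with HCl would reveal nonspecific recovery. Only enrichment that persists at matched pH and salt would support an effect of glutamate on Pib2–TORC1 association.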